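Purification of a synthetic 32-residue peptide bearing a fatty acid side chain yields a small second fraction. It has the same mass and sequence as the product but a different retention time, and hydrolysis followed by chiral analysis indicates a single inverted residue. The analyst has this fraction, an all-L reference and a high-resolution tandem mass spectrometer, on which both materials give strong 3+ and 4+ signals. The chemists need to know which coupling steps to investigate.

Inversion changes no masses, so the site must be inferred from fragment intensities in higher-energy collisional dissociation (HCD).

1. Settle the precursor charge first. For a scarce lipidated peptide of about this length, take 4+. The lower charge seems attractive because less mobile protons might preserve stereochemical differences, yet 3+ can give a full ladder with no site information. The reason is unknown. For unrelated peptides, compare charges using a known central epimer. Without one, the higher abundant charge is only a guess.

2. Begin at 20% normalised collision energy. Tune within 15–30% for contrast between epimer and reference, which may peak at a different energy from signal. Expect contrast to fade near 40%.

3. Acquire about twenty spectra of each material under identical conditions. Match b and y ions within 10 ppm, keeping fragment charges separate, and divide each intensity by the sum of all matched fragments.

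4. For every doubly charged y ion, calculate ΔI = normalised sample intensity − normalised reference intensity, and apply a t-test to the replicates. The b ions and triply charged y ions tell much less.

5. Plot ΔI along the sequence and find the strongest significant increase. For N residues, y(n) comes from cleavage after residue N − n, and the likely site is that residue or the preceding one. Here, a gain at y17 would suggest residue 15 or 14. Report about three residues covering both, since the offset varies.

6. Check that independent reference runs give ΔI near zero, and confirm with a synthetic epimer where possible.

Expect to detect sites only in roughly the middle third of the chain, so a flat profile cannot exclude inversion. Contamination with all-L material weakens the change, and trace detection is unproven. Support comes from one peptide on one instrument, so other sequences, short peptides and multiple D-residues need validation with their own standards.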